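Deleting the yeast adhesion gene FLO11 is meant to reveal how smooth colony shape affects gene expression. However, it changes many genes that an equally smooth mutant leaves alone, possibly through feedback. When an intervention has two effects, the intended one tends to receive credit for both.

**Exercise**

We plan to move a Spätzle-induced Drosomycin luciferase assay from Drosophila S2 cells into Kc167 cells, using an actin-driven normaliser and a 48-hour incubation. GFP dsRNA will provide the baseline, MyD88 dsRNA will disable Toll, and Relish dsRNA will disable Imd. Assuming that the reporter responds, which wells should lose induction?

**Solution**

The design equates removing one protein with removing one process, although proteins often serve several. Relish corresponds to FLO11, and Imd shutdown to smoothness. Expect MyD88 wells to fall, and suspect that Relish wells may too, falsely implicating Imd.

In S2 cells, this response can need both Dorsal and Relish without needing upstream Imd components. Reports are mixed, and Kc167 cells need their own check. Run Relish and Dorsal alongside Imd and Kenny, using the latter pair as specificity controls. Verify that this pair suppresses an Attacin A reporter stimulated for four hours with heat-killed E. coli. If they work there yet spare the Spätzle response, Relish dependence is unlikely to reflect upstream Imd signalling.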